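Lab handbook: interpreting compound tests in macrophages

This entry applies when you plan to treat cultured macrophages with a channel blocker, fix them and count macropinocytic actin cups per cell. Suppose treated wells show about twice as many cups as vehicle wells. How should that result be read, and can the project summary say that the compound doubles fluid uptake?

1. Record the result as more cups. A fixed image reflects both how often cups form and how long they persist, so it cannot give the rate of completed uptake.

2. Measure cargo before saying more. In intact Hydra, gadolinium chloride can markedly increase cups without detectably increasing vesicles labeled by a brief pH-sensitive dextran pulse, for unknown reasons. That makes a mismatch a risk to check in macrophages, where your compound may behave differently.

3. Give treated and vehicle wells the same fluorescent dextran pulse, wash, and count internal puncta per cell. Use equal cell numbers based on the vehicle yield, because treatment could raise or lower it.

4. If a pH-sensitive dye shows no gain, pretreat with the compound and pulse with pH-insensitive dextran. Score cups, vesicles and total internal signal after washing and after a short chase. This helps separate failed closure from missed vesicles.

5. Claim increased uptake only if the cargo gain repeats, and quote the size of that gain. Otherwise, report the cup increase alone.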